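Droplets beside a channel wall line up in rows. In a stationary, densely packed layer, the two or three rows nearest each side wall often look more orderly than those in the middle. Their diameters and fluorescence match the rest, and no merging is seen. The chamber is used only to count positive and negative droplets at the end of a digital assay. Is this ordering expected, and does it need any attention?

Yes, this ordering is expected, and it needs no correction. A flat wall lines up the first row of similarly sized droplets, that row guides the next, and the order fades over a few diameters. With matching sizes and fluorescence and no merging, nothing suggests a problem with the assay.

Count the wall rows along with the rest. The concentration estimate depends on the fraction of positive droplets and their volume, and neither depends on how they are arranged. Apply your usual size and intensity criteria, leave out droplets cut off by the image edge, and use the normal Poisson calculation.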